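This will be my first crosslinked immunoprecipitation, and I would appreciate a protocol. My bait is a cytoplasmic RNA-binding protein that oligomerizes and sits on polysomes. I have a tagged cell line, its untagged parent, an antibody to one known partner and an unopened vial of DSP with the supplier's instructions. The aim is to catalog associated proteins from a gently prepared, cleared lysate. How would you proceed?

The choice that matters most is the DSP concentration, and the customary 0.5–2 mM could be about a hundred times too high. A protein that lives in large assemblies can be crosslinked into material that leaves with the debris. For an FMRP fragment, that means losing most of the bait, whereas 1–10 µM preserves solubility. The same is plausible but untested for yours, so treat 10 µM as a first guess and measure it.

1. Seed identical cultures for 0, 0.5, 1, 5, 10, 25, 50 and 100 µM. A series that ends at 50 µM could miss every usable dose.
2. Just before use, dissolve DSP to 10 mM (4.04 mg/mL) in anhydrous DMSO. Derive 100× stocks from this so that every culture receives the same amount of solvent.
3. Rinse the cells and crosslink in PBS at room temperature for 30 minutes.
4. Add Tris, pH 7.5, to 20 mM and wait 15 minutes.
5. Lyse in 25 mM Tris (pH 7.4) containing 150 mM NaCl, 1 mM EDTA, 1% NP-40 and 5% glycerol. Centrifuge, retaining the debris as well as the supernatant.
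6. Quantify bait and partner on reducing blots, loading the same number of cells' worth of each fraction.
7. Divide insoluble by soluble signal and plot it against dose. Pick the highest concentration before either protein departs clearly upward from its untreated ratio. Extend the series downward if none qualifies.
8. Find out whether that dose does anything useful. Look for larger species on a non-reducing gel, and see whether more partner comes down than without DSP.
9. Scale up at unchanged density and reagent per cell, verify bait enrichment, and send at least three replicates for mass spectrometry with identically treated parental controls.

Your catalog may include indirect and RNA-bridged neighbors. Redo the series whenever you change the bait, its expression level or the lysis buffer.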